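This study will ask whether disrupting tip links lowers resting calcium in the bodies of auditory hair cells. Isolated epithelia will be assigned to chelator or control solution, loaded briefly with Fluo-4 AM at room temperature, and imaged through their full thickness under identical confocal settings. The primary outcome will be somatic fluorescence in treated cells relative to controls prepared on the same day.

In hair cells loaded this way, the top of the soma contains punctate fluorescence that persists without transduction, apparently from dye inside organelles. Including it would bias the ratio toward 1. We will therefore sample only the basal half, from the cell's midpoint to just inside its lower pole. Should lengthwise intensity profiles show deeper puncta, we will lower the upper boundary equally in both groups. Mean intensity will be divided by the same-day control mean. We anticipate approximately a halving, although its size may vary between preparations.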